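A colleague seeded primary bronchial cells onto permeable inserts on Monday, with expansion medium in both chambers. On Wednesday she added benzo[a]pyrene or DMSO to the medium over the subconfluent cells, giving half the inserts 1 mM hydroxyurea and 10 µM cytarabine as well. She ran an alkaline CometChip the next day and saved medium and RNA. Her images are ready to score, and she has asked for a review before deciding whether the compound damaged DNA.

Most people would start by comparing each treated group with its matching DMSO control, accepting the standard inhibitor concentrations. That is the right course here.

Those concentrations need reconsidering when bronchial cells have differentiated at the air-liquid interface. Such tissue develops extra background damage at full strength, so one titrates downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine. Her cells, however, had spent two days submerged in expansion medium and were still subconfluent. They were undifferentiated monolayers, which tolerate the standard pair. Growing on an insert does not change that, and she has no reason to repeat the exposure with less.

She should finish the analysis as follows.

1. She should score all images with the same settings, excluding debris and overlapping comets, and calculate median percent tail DNA for each insert. Inserts are the replicates, since comets from one insert share an exposure.

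2. She should check the vehicle values against the laboratory's normal acceptance range, as she would for any run.

3. Within each arm, she should subtract the average of the vehicle medians from the average of the treated medians and report the difference with a confidence interval. This keeps any effect of the inhibitors alone from being credited to benzo[a]pyrene.

4. She should compare those differences between arms. The inhibitors hold excision repair gaps open, so a larger response in their presence supports repair of bulky lesions. A flat response without them is unsurprising.

5. She should assay the saved medium for lactate dehydrogenase, because dying cells can also produce tails. The RNA can be used to check CYP1A1 induction, particularly if both arms look negative.

If tail DNA rises without cytotoxicity, she can report DNA damage in bronchial monolayers under these conditions. The assay will not tell her which adduct formed.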